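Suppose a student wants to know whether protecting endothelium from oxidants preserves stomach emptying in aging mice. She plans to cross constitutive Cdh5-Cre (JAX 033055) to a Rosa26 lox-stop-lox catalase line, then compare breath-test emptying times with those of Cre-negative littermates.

**Would better emptying demonstrate endothelial protection?**

No. With Rosa26 HyPer-DAAO, this driver also targets nearly all nodose and lumbar dorsal root ganglion (DRG) neurons. She should check for the same with catalase, since sensory nerves influence emptying.

**Which cross should she add?**

She should pair her catalase allele with Tie2-Cre (JAX 008863), which gives no detectable DRG neuron expression with HyPer-DAAO.

**What must precede a vascular interpretation?**

The stomach has vagal input, and nodose sparing by Tie2-Cre is unconfirmed. She should stain both ganglia and proceed if their neurons lack the transgene.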